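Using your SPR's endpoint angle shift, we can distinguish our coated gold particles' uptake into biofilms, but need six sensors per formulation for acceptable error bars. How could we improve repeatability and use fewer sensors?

I would first normalise each particle response to that sensor's own biofilm signal, because differences between films are probably your largest source of scatter. Record the angle before growth and just before dosing, in the same buffer. Try this on your existing data: if uptake correlates with the growth shift, using that shift as a covariate should tighten the error bars.

Then compare formulations in pairs. If you have separately addressable channels, put two formulations on each sensor, or one alongside a common reference, and swap positions between runs. Avoid dosing the same film sequentially, since retained particles affect later uptake.

Standardise inoculum density, film age and flow, and set an acceptable growth range beforehand. Exchange particles into running buffer, check for aggregation by UV-visible spectroscopy, and average the last minute of a fixed rinse, such as ten minutes, subtracting baseline drift.

It is also worth reanalysing saved scans for dip width and depth, since gold damps the resonance and may show more clearly there. Minimum reflectivity may help most at early endpoints, when loosening of the film can offset the angle rise. If scatter persists, ICP-MS on a few films will show whether total uptake really varies, as SPR senses only the bottom few hundred nanometres.

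Cutting the standard deviation by 30 percent gives three sensors the standard error you now get from six, although confidence intervals remain wider. Keep at least three independently grown films per formulation.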